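Calipers closed on a mouse's cheek can register 100 mm³ of tumor where there is almost none. The jaws enclose normal muscle as well, and repeating the reading only repeats the bias. Imaging is needed to tell them apart.

Rehydration scores have a related flaw. Fluid drunk minus urine passed is labelled "retained", although it includes water lost in stool, which favours poorly absorbed drinks. Each figure contains more than its label admits.

A typical request to our facility runs as follows.

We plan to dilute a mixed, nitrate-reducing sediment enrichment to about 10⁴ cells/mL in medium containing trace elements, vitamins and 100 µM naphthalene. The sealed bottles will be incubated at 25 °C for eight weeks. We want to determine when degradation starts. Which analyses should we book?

Anion analysis is convenient, but it reports the whole community's respiration, and inclusive measures exaggerate a minor component. Nitrate reduced on other food is your muscle or stool water, and would make degradation seem to start too soon.

In dilute benzene enrichments, growth and about 0.5 mM nitrite can come before any benzene loss, apparently supported by additives such as vitamins. Actual degradation accompanies slower nitrite accumulation. Naphthalene cultures may behave similarly, so book direct naphthalene measurements, with nitrate and nitrite from the same bottles. Submit uninoculated and inoculated naphthalene-free controls too. Date the onset from naphthalene loss beyond that in uninoculated bottles, and leave early nitrite unconverted.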